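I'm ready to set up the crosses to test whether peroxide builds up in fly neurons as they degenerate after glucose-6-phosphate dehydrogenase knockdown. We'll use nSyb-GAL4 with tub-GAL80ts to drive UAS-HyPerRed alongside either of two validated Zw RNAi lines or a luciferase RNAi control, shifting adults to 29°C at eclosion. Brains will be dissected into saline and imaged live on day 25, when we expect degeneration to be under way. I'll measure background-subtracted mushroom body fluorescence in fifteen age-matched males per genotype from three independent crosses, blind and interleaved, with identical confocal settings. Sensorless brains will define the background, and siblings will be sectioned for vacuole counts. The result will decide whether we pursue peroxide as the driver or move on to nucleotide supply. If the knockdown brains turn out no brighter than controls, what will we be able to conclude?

HyPerRed brightens only about twofold between fully reduced and fully oxidised, so a meaningful but partial rise in oxidation might add just 20 to 40% to your signal. Because you read it at one wavelength, that gain is multiplied by the amount of sensor present and by its brightness at the local pH. Both could fall in a degenerating brain.

Losing a quarter of the sensor through neuron loss, vacuoles or weaker expression would erase a 33% gain. Acidification could do as much, since this kind of fluorophore can dim by a third with a drop of around 0.2 pH units, which is plausible in metabolically failing neurons. Together, these could hide even complete oxidation. Sensorless brains correct for autofluorescence, and sibling sections establish degeneration, but neither tells you how bright the imaged tissue would have been with its sensor reduced. Fifteen males and blinding will improve the measurement without removing a bias that follows genotype.

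Some other concerns matter less. The luciferase RNAi matches the number of UAS transgenes competing for GAL4, and all genotypes share the temperature shift. Lower NADPH should slow reduction of the sensor, which would tend to brighten it, so that complicates a positive result more than a negative one. Timing remains a risk, though, because the neurons with the most peroxide may be gone by day 25.

I am therefore quite sure that equal brightness would not let us exclude peroxide, and it would give no positive support to nucleotide supply. Set up the crosses, but change the readout to fractional oxidation within each brain. Image at rest, then after saturating peroxide and after full reduction with DTT, and place the resting value between those limits. This cancels sensor abundance and much of the pH effect, provided pH holds steady through the treatments. Also collect a cohort before vacuoles appear, perhaps around day 10. If the sensor responds well and oxidation matches controls at both ages with both RNAi lines, we would have reasonable grounds to move on.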